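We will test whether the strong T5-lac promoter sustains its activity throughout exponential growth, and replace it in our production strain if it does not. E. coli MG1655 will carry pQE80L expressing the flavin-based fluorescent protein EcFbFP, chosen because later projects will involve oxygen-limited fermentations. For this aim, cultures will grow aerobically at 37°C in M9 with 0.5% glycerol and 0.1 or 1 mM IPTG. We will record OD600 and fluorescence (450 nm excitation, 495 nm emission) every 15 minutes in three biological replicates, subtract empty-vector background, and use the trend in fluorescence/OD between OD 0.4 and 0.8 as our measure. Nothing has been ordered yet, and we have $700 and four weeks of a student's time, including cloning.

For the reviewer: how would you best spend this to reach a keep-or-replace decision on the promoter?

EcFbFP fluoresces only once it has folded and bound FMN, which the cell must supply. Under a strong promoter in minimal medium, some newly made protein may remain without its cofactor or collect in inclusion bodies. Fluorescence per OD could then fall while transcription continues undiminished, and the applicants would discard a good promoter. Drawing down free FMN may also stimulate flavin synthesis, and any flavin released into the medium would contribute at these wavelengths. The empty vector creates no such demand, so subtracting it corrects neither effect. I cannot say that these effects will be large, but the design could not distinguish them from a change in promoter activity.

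Nor can I assume that a heavily expressed foreign protein is stable, and degradation would also pull the ratio down. What, then, would separate a failing promoter from a failing reporter? More replicates or IPTG levels would only reproduce the ambiguity. It takes a reporter with different chemistry behind the same promoter, and since these cultures are aerobic and nothing has been ordered, the applicants are free to choose one.

I would spend the money on superfolder GFP, which is stable and needs no flavin, in the same vector and host. The gene, cloning and sequencing should fit within $700, with two weeks for construction and two for measurement. Keep the glycerol medium, both IPTG levels, the replicates and the empty vector. Induce at low density and follow several doublings, calculating fluorescence gained per unit time divided by OD.

Keep the promoter if that rate holds after the induction lag, and replace it only if the rate reproducibly falls while growth remains exponential. A decline in EcFbFP alone would not justify replacing it.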